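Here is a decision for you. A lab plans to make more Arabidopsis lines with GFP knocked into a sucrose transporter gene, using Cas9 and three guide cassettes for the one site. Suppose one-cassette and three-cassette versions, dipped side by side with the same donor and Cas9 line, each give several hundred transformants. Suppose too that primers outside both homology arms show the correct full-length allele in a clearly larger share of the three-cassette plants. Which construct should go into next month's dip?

Some of you will want to remove two cassettes, so let us recall when that instinct is useful. At Arabidopsis ROS1, a single guide already works well, and three or four cassettes reduce precise knock-ins severalfold. PCR across one junction keeps returning plenty of positives. Someone who adds guides and watches only that band can make a construct worse and never notice. That is why we keep one efficient cassette by default. But results differ from lab to lab, so we also check one against three at our own locus.

Now look at where this lab's primers sit. They are outside both homology arms, and the product being counted is the correct, complete allele. A plant with one good junction and a tangle of T-DNA at the other end earns no credit for that insertion.

Next, ask whether the comparison is fair. The donor is the same, the Cas9 line is the same, and the dips are side by side. There are several hundred transformants in each group, and the difference is clear. Finally, ask whether it concerns the right gene. It does, since this is the very locus they intend to tag again. In our supposition, the check is already complete, and it favours three cassettes on the outcome that matters.

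Should that surprise us? Extra cassettes do not always hurt. At EMB2410, where single guides target less well, some combinations raise precise yield. Nothing about ROS1 overrules a sound measurement at your own target.

So the work goes ahead in the ordinary way. Dip the Cas9 line, select first-generation transformants, find candidates by junction PCR, and confirm each with the outside primers before keeping its seed. Next month's dip gets the three-cassette construct.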